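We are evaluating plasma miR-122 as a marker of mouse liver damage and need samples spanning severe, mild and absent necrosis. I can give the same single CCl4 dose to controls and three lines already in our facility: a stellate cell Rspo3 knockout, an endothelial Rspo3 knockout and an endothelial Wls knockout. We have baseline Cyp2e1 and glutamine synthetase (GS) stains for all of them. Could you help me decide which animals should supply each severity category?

Assign the categories after dosing, from measured necrosis. Sorting by baseline stains would mislabel samples and could make a good biomarker look insensitive.

Your endothelial Wls line is the likeliest to be misfiled. Its remaining Cyp2e1-positive layers suggest mild damage, yet it can show no detectable injury. Stellate Rspo3 deletion also narrows Cyp2e1, but expect necrosis to remain, with sparing mainly in the midzone. Endothelial Rspo3 deletion affects GS while leaving Cyp2e1 and injury unchanged.

Dose each line alongside its own controls, and include vehicle groups. Collect day 2 plasma for ALT/AST and miR-122, score necrosis blind, and classify each animal against its genotype's baseline. Do not count missing GS as cell death, because deletion alone can cause it.

Before calling Wls samples negative, pilot an earlier bleed. Support for their protection is sparse, and your marker might detect real, transient damage.

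If you later want recovery samples lacking endothelial Wls, use an inducible driver, start deletion after CCl4, and confirm that initial injury matches controls.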